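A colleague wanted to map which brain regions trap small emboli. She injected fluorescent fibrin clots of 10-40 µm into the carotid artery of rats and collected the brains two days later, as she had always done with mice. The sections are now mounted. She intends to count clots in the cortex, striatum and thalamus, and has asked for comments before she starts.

These sections may be empty wherever the clots first lodged. Small fibrin clots can persist for days in mice, yet become undetectable in rat vessels and parenchyma within 24 hours. She should build the map from brains collected immediately after injection. A low, known dose of differently colored polystyrene beads, injected with the clots, will verify delivery because beads remain for days. Rats with few or no beads should be excluded. Evidence for such fast clearance is limited, so she should check her preparation at 1, 3, 6 and 24 hours too.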